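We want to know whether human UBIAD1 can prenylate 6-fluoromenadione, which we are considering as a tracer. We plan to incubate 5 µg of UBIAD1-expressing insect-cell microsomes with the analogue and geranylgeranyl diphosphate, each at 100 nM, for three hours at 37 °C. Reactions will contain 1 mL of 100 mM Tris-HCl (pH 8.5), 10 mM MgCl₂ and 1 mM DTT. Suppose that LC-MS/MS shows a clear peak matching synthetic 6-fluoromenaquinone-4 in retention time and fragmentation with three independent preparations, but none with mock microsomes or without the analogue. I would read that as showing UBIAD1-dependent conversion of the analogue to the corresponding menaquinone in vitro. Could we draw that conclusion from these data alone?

Your reading requires that the peak is the fluorinated menaquinone, that it comes from the added analogue, and that its formation depends on UBIAD1.

On identity, the microsomes might contain endogenous quinones, or the analogue might contain some ordinary menadione. However, the resulting menaquinone-4 would be about 18 mass units lighter than your product, so it would not match the fluorinated standard. An isomer is harder to exclude by mass, but the substrate already fixes the relative positions of the fluorine and methyl groups, and carbon 3 is the only unsubstituted position on the quinone ring. Together with matching retention and fragmentation, that makes the assignment well supported.

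The peak could instead be product contaminating the analogue stock or carried over from the standard. Stock contamination would also appear with mock microsomes, and carryover would not plausibly track the complete reactions across three preparations while sparing both controls. The mock result likewise excludes detectable conversion by insect enzymes or the reaction mixture alone.

The least established step is what the enzyme actually binds. UBIAD1 is expected to prenylate the hydroquinone, whereas you add the quinone, so DTT or microsomal reductases would have to reduce it, with the product reoxidizing afterwards. Poor reduction, or loss of analogue through reaction with DTT, could explain a negative result, but neither could create this peak. Your wording also accommodates these steps, since UBIAD1-dependent conversion does not imply that UBIAD1 acts alone. Nor does it claim a rate comparable to that with menadione or usefulness as a tracer in cells.

So yes, those data alone would support UBIAD1-dependent conversion of 6-fluoromenadione to 6-fluoromenaquinone-4 in vitro, and you can run the experiment as planned.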